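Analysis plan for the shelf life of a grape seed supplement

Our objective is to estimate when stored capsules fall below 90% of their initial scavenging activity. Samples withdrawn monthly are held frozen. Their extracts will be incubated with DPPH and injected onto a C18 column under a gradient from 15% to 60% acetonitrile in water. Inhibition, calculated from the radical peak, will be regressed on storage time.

The DPPH concentration will be fixed before any capsules are tested. Aqueous gradients consume radical, so customary micromolar levels could erase the peak or inflate inhibition, invalidating the shelf life.

We will inject DPPH alone at 0.5, 1, 1.5, 2, 2.5 and 3 mM under the final run conditions. The ratio of radical area (517 nm) to reduced DPPH-H area (330 nm) will be plotted against concentration. All assays will use one concentration on the plateau, with detector saturation excluded. We provisionally specify 2.5 mM, pending confirmation on our column.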